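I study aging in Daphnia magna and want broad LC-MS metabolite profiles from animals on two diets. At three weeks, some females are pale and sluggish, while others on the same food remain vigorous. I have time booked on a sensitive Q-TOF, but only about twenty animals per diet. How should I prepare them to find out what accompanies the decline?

Most people would first combine all twenty, or grow more, to get a respectable pellet. That would leave you one average per diet, with the frail and vigorous animals inseparable inside it. You may not need the pellet anyway. For small samples such as larval zebrafish, tenfold more tissue can leave the number of usable features almost unchanged. Reports across labs are inconsistent, however, and applying this to Daphnia is an extrapolation.

Check it with stock animals of similar size. Freeze-dry sets of one, two and ten, mill each with beads in 500 µL of 80% isopropanol, and spin them down. Try 20 µL injections for reversed-phase and 4 µL for HILIC. Count only reproducible features that exceed blanks and track dilution.

If one animal gives comparable coverage, including your priority metabolites, make each female her own replicate. Record color and swimming before freezing, and analyze 8–12 per diet across the range of vigor. Make a pool from spares to monitor the instrument, but combine experimental animals only if singles clearly prove inadequate.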